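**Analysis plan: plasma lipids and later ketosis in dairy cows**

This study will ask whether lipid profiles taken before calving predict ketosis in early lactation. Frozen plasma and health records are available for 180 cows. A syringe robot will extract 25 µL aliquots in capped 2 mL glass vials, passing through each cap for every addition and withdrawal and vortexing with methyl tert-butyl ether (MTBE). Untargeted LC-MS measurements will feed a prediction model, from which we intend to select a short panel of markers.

**Closures.** All extraction vials will carry unbacked PTFE discs. Conventional PTFE/silicone septa are unsuitable because their facing breaks under repeated piercing, after which vortexed MTBE extracts the silicone. The released polysiloxanes can suppress candidate markers and divert fragmentation scans, and deleting contaminant features later would restore neither. We anticipate roughly a hundredfold lower polysiloxane signal with discs. That expectation rests on limited evidence and does not guarantee more identifications.

**Needle.** We will use point style 5, a conical tip with a side port, because blunt tips can core PTFE and cause blockages.

**Handling.** As the discs cannot reseal, vials will wait at about 4°C, be processed promptly, and not be used for storage. Cows will be randomized across batches.

**Extraction.**

1. Each aliquot will receive labeled internal standards and be brought to 800 µL in 50% methanol.
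2. The robot will add 750 µL of MTBE. After vortexing and centrifugation, it will collect about 520 µL of upper phase.
3. Extraction will be repeated with 600 µL of pure MTBE to recover more phospholipids and lysophospholipids, and about 860 µL will be collected. Premixed solvent will be avoided because it can separate in the reservoir.
4. Withdrawals will be tuned to the observed phases, finally leaving about 100 µL of organic layer.

**Qualification.** Before study samples are thawed, blanks with each closure type will undergo the full puncture and vortex sequence, since intact septa conceal the contamination. We will compare the ion series at 74.019 Da intervals, inspect for fragments and leaks, and weigh pierced vials across the longest queue time. Pooled plasma will establish recovery by lipid class, linearity, precision, and carryover.

**Modeling.** Once these checks are satisfactory, we will normalize to internal standards and exclude features prominent in process blanks. We will fit a penalized logistic regression, keeping marker selection within cross-validation, and confirm the selected lipids from their fragmentation spectra.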